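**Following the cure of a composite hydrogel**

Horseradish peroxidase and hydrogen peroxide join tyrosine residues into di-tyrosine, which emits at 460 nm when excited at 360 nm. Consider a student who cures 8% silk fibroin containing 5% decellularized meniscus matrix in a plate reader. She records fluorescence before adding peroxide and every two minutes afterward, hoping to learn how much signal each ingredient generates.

She needs matrix-only and silk-only wells, each given both reagents. The reaction can lower matrix fluorescence for around ten minutes, and extra peroxide deepens the loss. Initial readings and no-peroxide controls both miss this.

She should zero the matrix trace at its minimum, using E(t) = F(t) − F(tmin) thereafter, and report the drop separately. Silk and blend are zeroed at the start. She then compares the blend with silk plus E(t), without assuming that the components are additive. Evidence across matrices is thin, so her own traces must establish the dip's presence and timing.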